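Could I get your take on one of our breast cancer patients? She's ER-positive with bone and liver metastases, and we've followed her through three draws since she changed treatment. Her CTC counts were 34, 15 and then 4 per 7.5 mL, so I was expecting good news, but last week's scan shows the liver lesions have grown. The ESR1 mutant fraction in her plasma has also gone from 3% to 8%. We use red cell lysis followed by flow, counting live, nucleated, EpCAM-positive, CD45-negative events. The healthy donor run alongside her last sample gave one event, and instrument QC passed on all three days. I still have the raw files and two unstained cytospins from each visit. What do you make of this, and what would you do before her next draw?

I'd treat this as progression and not take reassurance from the counts. My best bet is that a resistant population is growing with too little EpCAM for your gate, while the EpCAM-positive cells have responded. The rising ESR1 fraction fits endocrine resistance, particularly on an aromatase inhibitor, though it doesn't prove EpCAM loss. Next likeliest is a mixed response, with the growing liver lesions shedding DNA but few intact cells. Handling losses come third, since neither instrument QC nor a healthy donor tests recovery. Your gate also drops any CTCs that carry CD45, though that alone is less likely to explain the trend.

Start with the raw files. Plot all live, nucleated, CD45-negative events without the EpCAM gate, and compare the visits with the donor. A growing EpCAM-dim or negative population would support my guess, although endothelial cells, erythroblasts and CD45-dim granulocytes also sit there. Then remove the CD45 gate and look for EpCAM-positive, CD45-positive singlets above donor background. Check the dead-cell gate, excluded doublets, leukocyte totals and processing delays too. Four events is barely above background, but the fall from 34 exceeds counting noise.

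Then stain one cytospin per visit for pan-cytokeratin, EpCAM, CD45 and DAPI, after testing the panel on spiked blood, and have a cytopathologist look. Malignant-looking, cytokeratin-positive cells lacking EpCAM would be your best evidence, and note any with CD45 too. Save the second slides for ER, vimentin or FISH. An unenriched cytospin represents very little blood, so a negative one settles nothing.

For the next draw, take an extra tube for leukocyte depletion and cytokeratin imaging, and run your existing assay alongside it. If the files show double-positive events, skip depletion, which could remove them, and sort some for imaging and ideally copy-number profiling, since they may be leukocytes or doublets. Report any verified ones separately from her usual count. Check recovery beforehand with about 100 MCF-7 cells and, separately, EpCAM-low MDA-MB-231. Bank matched plasma to measure mutant copies per mL and a truncal mutation, if known. If both methods find few cells while tumor DNA rises, low shedding becomes the likelier explanation.

Tell her oncologist now that the counts may underestimate her disease, and pass on the ESR1 result, which could affect drug choice once clinically confirmed. A liver biopsy with ER, PR and HER2 is worth discussing, and treatment decisions shouldn't wait for this work.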